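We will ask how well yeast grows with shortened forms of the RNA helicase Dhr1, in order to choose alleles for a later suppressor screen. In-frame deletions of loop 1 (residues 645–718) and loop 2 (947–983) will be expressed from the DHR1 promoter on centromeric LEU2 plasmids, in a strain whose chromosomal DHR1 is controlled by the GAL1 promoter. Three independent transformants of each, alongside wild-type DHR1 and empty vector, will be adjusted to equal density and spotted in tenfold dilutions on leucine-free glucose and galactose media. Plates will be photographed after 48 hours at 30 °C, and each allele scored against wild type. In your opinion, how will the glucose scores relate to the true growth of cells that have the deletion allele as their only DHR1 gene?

The main consideration is whether wild-type Dhr1 persists long enough to support the mutants. Glucose represses GAL1 transcription within minutes, but existing protein must be degraded or diluted. A rough 10- to 100-fold excess would last three to seven doublings, whereas a visible colony requires around 17–20, and healthy cells can manage about 25 in 48 hours. Carryover can therefore produce haze in dense spots and slightly flatter slow alleles, but cannot produce colonies at high dilution.

Continued leakage from GAL1 would matter if it supplied a substantial fraction of normal demand. Repression is strong, however, and Dhr1 must service the production of roughly a thousand or more small ribosomal subunits per minute. A trace is unlikely to sustain much growth, and the empty vector shows directly how much leakage and carryover together contribute.

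A deletion might also reduce Dhr1 abundance. That would change the explanation for poor growth, but the same shortage would occur in cells carrying only that allele, so the score would remain valid. The native promoter and low plasmid copy number keep dosage reasonably close to normal.

The glucose scores should therefore track true growth well, within the coarse resolution of a spot test. Wild-type-like growth indicates substantially full complementation, smaller colonies indicate partial function, and growth matching empty vector indicates a null or very severe allele. Galactose plates should confirm comparable loading and expose any strong dominant effect. Alleles clearly weaker than wild type but above empty vector are sensible candidates for the suppressor screen.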